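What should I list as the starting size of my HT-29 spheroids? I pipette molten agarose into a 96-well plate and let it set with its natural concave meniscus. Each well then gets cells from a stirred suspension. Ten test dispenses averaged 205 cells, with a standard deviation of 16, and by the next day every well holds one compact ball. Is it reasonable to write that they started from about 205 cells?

Yes, use your delivered count.

The time to doubt that figure is when the wells were cast around a solid mold. Pulling the mold out can tear the agarose, and the rough walls then catch cells mechanically, even though cells cannot adhere to the gel. Something like a tenth to a half may be stranded, most of them for days, and polishing or coating the mold is little protection. That range is only loosely established, but in such wells the seeded number is an upper bound until imaging from rim to bottom shows clear walls.

Your agarose set with its own meniscus. Its surface formed against air and nothing was pulled out of it, so there was no demolding to roughen it. You have also counted what the pipette delivers, which is better than relying on the nominal concentration.

Write that spheroids were formed by seeding 205 ± 16 cells per well, giving this as the mean and standard deviation of ten dispenses, and mention that incorporation was not measured separately. Apply no correction, and carry on with the same plates.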